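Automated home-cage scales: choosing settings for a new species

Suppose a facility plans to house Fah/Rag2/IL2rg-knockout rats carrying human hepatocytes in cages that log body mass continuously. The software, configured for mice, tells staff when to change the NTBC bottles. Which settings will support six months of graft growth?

A reassuring weight trace could mislead you. In moribund rats, weight seems not to follow liver enzymes, though nobody has put a figure on this. Withdrawal with weight-triggered rescue kills most recipients within five months.

Inject retrorsine (30 mg/kg, intraperitoneal) two weeks before grafting. One week before grafting, start repeating seven days of 0.2 mg/L NTBC and four of 5 mg/L. Together these measures get most rats to five months, although timed rescue isn't proven better than a weight trigger at that dose. Program bottle changes by date, and keep weight alarms for welfare.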